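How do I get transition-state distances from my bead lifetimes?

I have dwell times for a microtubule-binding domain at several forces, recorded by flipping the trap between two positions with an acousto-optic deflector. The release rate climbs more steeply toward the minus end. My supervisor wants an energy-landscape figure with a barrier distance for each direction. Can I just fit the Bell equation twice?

Hold off until you have slow-ramp data from that preparation. A Bell fit assumes that release depends only on the present force. Your deflector delivers that force almost instantly, and such jumps can produce a directional difference that vanishes with gradual loading. Your two distances could therefore describe the protocol. Dropping the shortest dwells will not help if the surviving bonds were altered too.

Park the trap and move the stage both ways at about 5–6 pN/s. For a weak binder, try 225 nm/s at 0.025 pN/nm. Reject events that bind before the bead recenters. Since compliance reduces the loading rate, measure r(F) from the slope over each event's last 200 ms. Then k(F) = r(F)p(F)/S(F), with p the probability density of breaking forces and S the fraction reaching F.

Overlay both assays for each direction, with bootstrap intervals. Agreement supports your original fits. If they differ, report that and fit the ramp rates, provided ln k is linear in force.

Only one dynein fragment is the basis for this warning, and blaming the loading spike is still a hypothesis. The overlay tests your case.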